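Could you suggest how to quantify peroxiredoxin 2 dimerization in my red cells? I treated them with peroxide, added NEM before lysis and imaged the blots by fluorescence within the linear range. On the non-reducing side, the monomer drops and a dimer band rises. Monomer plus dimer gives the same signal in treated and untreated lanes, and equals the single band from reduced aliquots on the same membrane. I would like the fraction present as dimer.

Ordinary densitometry will do. A fading monomer misleads when oxidation hides it from the antibody, which shows up as upper bands gaining much less than the monomer loses. That would call for reducing after separation, on a diagonal gel. Your totals are conserved and match the reduced aliquots, so the protein is accounted for.

Subtract local background and calculate dimer/(dimer + monomer) in each lane. This gives the fraction of subunits in dimers, so do not halve the dimer signal. Report treated and untreated values across independent replicates.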